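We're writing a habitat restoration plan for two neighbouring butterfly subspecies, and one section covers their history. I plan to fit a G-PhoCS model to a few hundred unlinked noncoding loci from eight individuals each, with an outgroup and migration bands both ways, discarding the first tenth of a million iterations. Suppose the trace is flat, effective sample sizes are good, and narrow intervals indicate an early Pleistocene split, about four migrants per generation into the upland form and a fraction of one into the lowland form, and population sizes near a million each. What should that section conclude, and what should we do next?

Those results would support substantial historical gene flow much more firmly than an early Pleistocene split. That much exchange blurs the record of an old separation. Would a second chain even return the same migration rates? A flat trace describes only the solution one chain visited, and two thoroughly mixed populations may hold little information about which supplied the migrants.

It has taken experiments with G-PhoCS, limited so far but going beyond anything this argument proves, to suggest where trouble starts. Once either rate exceeds about one migrant per generation, different seeds can give different magnitudes and even reverse the asymmetry, despite narrow intervals. Your estimate of four puts both rates in doubt.

Write that the subspecies appear to have had large long-term populations and high gene flow, whose amount and direction are unresolved, and call the date tentative. Then compare three or more independently seeded runs. Even if they agree, withhold direction until simulations matching your sampling show that true asymmetry is recovered and symmetric exchange produces no false one. Let current field surveys decide which habitat comes first.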